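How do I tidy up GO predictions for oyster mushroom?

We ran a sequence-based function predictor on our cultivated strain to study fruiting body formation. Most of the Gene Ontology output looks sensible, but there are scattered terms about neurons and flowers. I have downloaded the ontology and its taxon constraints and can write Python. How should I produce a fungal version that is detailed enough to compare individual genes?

Accepted answer: Decide what to keep from the evidence upward. Deleting every forbidden term with its descendants assumes that curators' usage matches the hierarchy. In plants it sometimes doesn't: legitimate terms lie under, or regulate, processes defined around animals.

Pool the experimentally supported terms for all fungi, since your species alone would miss common functions. Add fungus-only terms, then every ancestor, noting what introduced each.

Now use the constraints to generate a review list. Read the annotations behind each conflict and keep real fungal biology, even under a forbidden parent. Throw out records that look like computational predictions with manual evidence codes, and regenerate the ancestors.

For neuron or flower predictions outside the set, climb each parent path and take the most specific allowed term. You may get several. Store the original and regard the substitutes as hypotheses.

This approach rests on worked plant examples, and better accuracy hasn't been shown. Count the fungal conflicts in your release and test against held-out experimental annotations. Fungal evidence also leans heavily on yeasts, so search the exclusions for fruiting functions to restore manually.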